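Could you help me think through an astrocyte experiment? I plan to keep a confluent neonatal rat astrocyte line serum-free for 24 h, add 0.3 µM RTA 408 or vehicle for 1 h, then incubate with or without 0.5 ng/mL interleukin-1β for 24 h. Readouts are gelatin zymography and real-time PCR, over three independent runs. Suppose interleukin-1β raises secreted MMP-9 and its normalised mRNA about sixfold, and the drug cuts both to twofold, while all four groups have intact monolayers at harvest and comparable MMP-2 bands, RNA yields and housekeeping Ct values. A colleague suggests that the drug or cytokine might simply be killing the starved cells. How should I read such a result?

Read it as RTA 408 suppressing the induction of MMP-9 by interleukin-1β, with the effect already present at the mRNA level. Cell death is not a credible explanation for that pattern.

For cell loss to take secreted MMP-9 from sixfold to twofold, roughly two thirds of the cells would have to be gone or inactive. You would see damaged monolayers, lower RNA yields and weaker bands of MMP-2, which the same cells secrete constitutively into the same medium. All of these are comparable across your groups, including the one given drug and cytokine together. The MMP-9 message is also normalised to a stable housekeeping transcript, so having fewer cells would not in itself lower it. Nor would killing by the cytokine explain a selective sixfold rise in both message and secreted enzyme. Serum starvation is shared by all four groups.

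A little death could go unnoticed, but far too little to produce these changes. If the three runs agree, you can report that 0.3 µM RTA 408 removes about 80% of the induced increase above baseline.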